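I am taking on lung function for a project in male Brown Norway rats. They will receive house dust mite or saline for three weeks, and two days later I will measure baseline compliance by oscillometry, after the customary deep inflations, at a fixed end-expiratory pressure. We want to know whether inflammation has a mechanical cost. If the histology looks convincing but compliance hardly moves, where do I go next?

My procedure first resets the specimen and then examines a narrow slice of its behavior. Preparation of that kind may smooth away an abnormality, and agreement within one slice sets no limit on disagreement elsewhere.

The deep inflations are the reset, and the small oscillations are the slice, so I might wrongly decide that the inflammation is mechanically harmless. In mite-exposed female BALB/c mice, compliance is about 3% lower by oscillometry and 6% lower by partial loops, but about 35% lower by full-range loops from degassed lungs. Giving every lung the same starting air volume is probably what helps. For rats this is only a suspicion, and I can't borrow the mouse effect size.

My next step would be a pilot with all three maneuvers in each rat, ending with the terminal one. Under deep anesthesia, I'd try five minutes of pure oxygen and five of occlusion, checking for leaks and incomplete degassing. Once I've confirmed the settings for rats, I'd inflate slowly to 40 cmH₂O, deflate to −10, and fit one fixed linear window on the deflation limb. If the suspicion holds, that slope should separate the groups much better. Until then, I'd write only that oscillometry detected no difference and that a full-range deficit remains possible.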